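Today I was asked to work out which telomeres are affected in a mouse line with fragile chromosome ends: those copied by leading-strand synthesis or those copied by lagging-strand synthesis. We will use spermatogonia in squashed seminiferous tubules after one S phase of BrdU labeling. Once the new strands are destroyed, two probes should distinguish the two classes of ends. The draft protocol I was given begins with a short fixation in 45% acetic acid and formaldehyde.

My assignments will only be right if BrdU alone decides which strand is lost. So what else could give exonuclease III somewhere to start? The acid worries me. A 45% fixative can cause BrdU-independent CO-FISH signal in as little as 4–5 minutes, presumably by breaking old and new strands alike. I cannot count on working quickly to protect me, and an end that binds both probes cannot be assigned.

I will keep the 4–5 minutes but use 13% acetic acid/4% formaldehyde. For one tube, I need 250 µL of 16% formaldehyde, 130 µL of glacial acetic acid and 620 µL of water.

I am borrowing this from fly testis rDNA work, where the artifact was never quantified, so I need evidence that it suits mouse tubules. An animal without BrdU will supply tissue for the complete procedure. If those telomeres hybridize, I will step the acid down until I get blank, readable spreads.

I see no reason here to discard our methanol/acetic acid spreads of cultured cells, because the observation concerns the squash fixative.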